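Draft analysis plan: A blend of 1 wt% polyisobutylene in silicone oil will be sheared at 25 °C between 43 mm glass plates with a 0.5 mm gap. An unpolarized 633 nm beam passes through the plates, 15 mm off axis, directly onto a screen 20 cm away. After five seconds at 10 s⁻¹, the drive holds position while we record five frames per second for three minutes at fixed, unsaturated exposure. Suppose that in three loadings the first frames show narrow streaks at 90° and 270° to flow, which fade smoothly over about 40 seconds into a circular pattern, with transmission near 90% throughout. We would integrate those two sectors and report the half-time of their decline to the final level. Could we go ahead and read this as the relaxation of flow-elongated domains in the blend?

The orientation is what I would expect, since a domain stretched along the flow scatters into a narrow streak perpendicular to it. Polyisobutylene and silicone oil are essentially immiscible, with typical refractive indices near 1.50 and 1.40, so even 1 wt% should provide droplets with ample contrast. At 15 mm off axis, the beam crosses a region with a well-defined flow direction, 6.5 mm inside the rim and clear of the meniscus.

What else does the light pass through? Scratches on the glass could make streaks, but those would not fade while the plates are held still. Flow birefringence would need polarizing optics to show up appreciably, and I have none. Stretched bubbles could imitate droplets, but stray bubbles are unlikely to give the same smooth decay in three loadings. Multiple scattering should be minor at 90% transmission, and fixed, unsaturated exposure rules out the camera adjusting the signal away.

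Could the domains lose their streak without relaxing? Once the drive holds, no imposed flow carries them out of the beam. Creaming and rotational diffusion should be far too slow for micrometre droplets in viscous oil, and steady transmission argues against dissolution. What a stretched droplet does feel is interfacial tension, which makes it retract or, if it is long enough, break into smaller drops. I cannot firmly separate those routes from sector intensity, but both are relaxation of elongated domains. The distinction would matter if I converted the half-time into an interfacial tension, which the plan does not do.

The recording puts about 200 frames across the decay and leaves more than two minutes to establish the final level, so the half-time is well defined. I am confident in the reading, and I would go ahead as drafted, reporting the scattering half-time for relaxation of flow-elongated domains after this shear history.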